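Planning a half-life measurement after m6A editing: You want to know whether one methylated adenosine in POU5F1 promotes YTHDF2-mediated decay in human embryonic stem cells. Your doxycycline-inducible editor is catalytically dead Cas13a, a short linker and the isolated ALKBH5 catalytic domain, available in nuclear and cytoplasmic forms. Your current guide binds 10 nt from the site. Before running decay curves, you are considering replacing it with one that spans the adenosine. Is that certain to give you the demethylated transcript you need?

A hasty reading of identical decay curves would be that the mark has no effect on stability, when it may never have been removed. With this editor, a guide next to an m6A can fail where one spanning it lowers methylation, although ALKBH5 prefers single-stranded RNA.

No, the replacement is not certain to work, but it is the right first choice. The pattern is established at SOX2 A1398 in these cells and has only indirect support on other transcripts. Verify editing of POU5F1 before measuring its decay.

1. Make two spacers that include the methylated base. This is the change that matters most. Numbering the adenosine 0, start with 28 nt complementary to −14 to +13. The best position is unknown, so shift the second, for example to −18 to +9.

2. Use the cytoplasmic editor. Both forms can demethylate a site while only the cytoplasmic one raises the transcript's abundance. The nuclear form can instead shift the mRNA towards the nucleus and lower protein levels.

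3. Induce with doxycycline for 48 hours. Include uninduced cells, a non-targeting guide, and each candidate guide with the inactive H204A fusion.

4. Measure the site by SELECT, an elongation and ligation qPCR assay. Normalise to POU5F1 abundance, since a stabilised transcript would otherwise give extra product by itself. More normalised product means less methylation. The percentage increase is not the fraction of m6A removed, and you should not assume removal is complete.

5. Check the H204A sample. Loss of methylation requires catalysis, so a change that this fusion reproduces should not be attributed to demethylation.

6. Run the decay curves with the better guide and the same controls.

Interpret the half-life only once the site shows a catalysis-dependent loss of methylation. If neither spacer achieves that, report the decay question as untested and try other covering positions.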